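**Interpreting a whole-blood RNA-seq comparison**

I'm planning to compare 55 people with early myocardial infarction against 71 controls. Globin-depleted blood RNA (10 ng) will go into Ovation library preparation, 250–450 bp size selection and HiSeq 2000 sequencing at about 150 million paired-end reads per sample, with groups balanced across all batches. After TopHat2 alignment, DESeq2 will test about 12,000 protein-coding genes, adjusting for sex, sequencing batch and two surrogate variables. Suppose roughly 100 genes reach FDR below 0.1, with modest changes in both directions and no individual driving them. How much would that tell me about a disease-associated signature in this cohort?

Ovation amplifies cDNA from a small RNA input, and some transcripts amplify and sequence more efficiently than others. DESeq2, however, compares each gene with itself across people, so those preferences largely cancel. Could the chemistry still create the whole signature? It would have to treat cases differently from controls, and your shared protocol, balanced batches and covariate adjustment leave little room for that. Random amplification noise mainly costs power. Another platform might give different effect sizes or fewer significant genes, but the overall pattern should persist.

Your result would therefore be good evidence of a modest whole-blood expression signature associated with early myocardial infarction in this cohort. With 126 people, deep sequencing and no individual driving the result, the set of genes is credible. An FDR of 0.1 allows roughly ten false discoveries among the hundred on average, so the collective pattern is firmer than any single borderline gene. You can report it as a disease association, which may include differences in blood cell composition, treatment or the aftermath of infarction.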